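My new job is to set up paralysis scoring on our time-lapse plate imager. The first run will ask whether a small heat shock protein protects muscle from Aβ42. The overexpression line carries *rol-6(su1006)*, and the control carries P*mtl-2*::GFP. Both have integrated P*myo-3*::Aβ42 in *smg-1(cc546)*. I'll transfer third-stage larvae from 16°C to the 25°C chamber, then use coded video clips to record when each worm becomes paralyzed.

The camera will give me finer timing, but it can't make these strains comparable. With the same Aβ construct, Rollers become paralyzed later than worms marked with gut GFP. That's bench experience without systematic testing behind it, yet it points exactly where we hope our result will point. I could measure a very precise delay that has nothing to do with the chaperone.

Would video remove it? I can't count on that. Perhaps rolling changes how paralysis is recognized, but it might change muscle use, or those particular arrays might just induce slowly. Coding the clips won't even hide which strain is rolling.

So my priority is a control with the test line's marker. I'll image the pair in the same session and see whether any difference holds over repeat runs. Anything I build later gets its reference strain's marker.

Next comes expression, since separate integrants differ in copy number and position. I'll collect parallel plates 24 hours after the shift, run 20 μg per lane, probe with 6E10 and normalize the summed signal of each lane to total protein. If the signals differ, I still have a confounded comparison. If they agree, that's reassuring for that hour, though one line could have got there more slowly.

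Then I want an independent pair, both with GFP, to show an effect in the same direction.

That would take new integrations, so a cheaper check should come first. I can film existing Roller and GFP stocks that carry only the Aβ construct and blot them too. No gap at similar Aβ would mean the marker probably matters little in those stocks, and I could keep them in use. A gap that follows Aβ would send me looking for lines matched in both expression and marker. A Roller lag at equal Aβ would make the matched control essential.

I'll book the first imaging session for that check and hold the chaperone run until I've read it.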